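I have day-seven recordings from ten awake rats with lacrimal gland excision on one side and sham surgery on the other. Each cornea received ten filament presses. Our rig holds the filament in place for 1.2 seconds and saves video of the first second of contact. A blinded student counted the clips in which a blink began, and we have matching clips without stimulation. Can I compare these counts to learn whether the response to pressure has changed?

Yes, you can. Counts become misleading at this stage when they include blinks that follow filament removal, which can make a less responsive eye seem hypersensitive. Your clips end before the rig withdraws, so those blinks cannot have entered the tally.

For each eye, calculate 100 × clips with a blink / valid clips, and compare the sides within each rat. Check that sham eyes respond about half the time, and use the unstimulated clips to judge background blinking. You can read a difference beyond that background as a changed pressure response.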